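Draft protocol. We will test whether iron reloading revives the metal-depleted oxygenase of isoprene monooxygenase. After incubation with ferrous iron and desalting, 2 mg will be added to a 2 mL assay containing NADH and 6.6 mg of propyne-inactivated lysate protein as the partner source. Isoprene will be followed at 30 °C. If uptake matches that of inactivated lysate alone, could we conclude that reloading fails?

Comments. The readout depends on a small, fixed stock of binding partners facing a large addition. Anything plentiful can soak up such a stock without producing a signal. A mutant of the immune sensor RIG-I, for example, carries extra RNA but little that is stimulatory, probably because host RNA crowds out viral RNA.

Your oxygenase would probably do this to the lysate's coupling protein, so a negative could conceal successful reloading. Excess oxygenase lowers the total rate, and your 0.3 mg per mg of lysate protein exceeds the 0.25 at which active enzyme can already fail. Revise the protocol before drawing conclusions.

1. Begin at 0.1 mg per mg, which is 0.66 mg here.
2. Include 0.17, 0.33 and 1.3 mg, with lysate unchanged.
3. Check whether the top dose slows mock-treated lysate.
4. If all doses are negative, supply ferredoxin and coupling protein equimolar with the oxygenase, and then check for two irons per αβγ unit.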